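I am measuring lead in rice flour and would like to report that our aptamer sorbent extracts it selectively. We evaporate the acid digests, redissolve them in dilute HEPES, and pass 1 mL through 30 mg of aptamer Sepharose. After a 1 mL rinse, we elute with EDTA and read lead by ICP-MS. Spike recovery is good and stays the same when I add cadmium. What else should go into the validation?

Calling this selective would credit the aptamer with binding that almost any DNA provides in dilute HEPES. Your cadmium may well be in the eluate too.

Redissolve in 5 mM MgCl₂, adjusted to pH 6.0, to curb that indiscriminate retention. Condition and load at 4 °C, then wash with 5 mL of the same cold solution. Process poly-T Sepharose identically and measure both metals in all fractions. Look for about 80% lead recovery, about 10% on poly-T, and little eluted cadmium. Digests bring their own salts, so confirm this with spiked rice.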